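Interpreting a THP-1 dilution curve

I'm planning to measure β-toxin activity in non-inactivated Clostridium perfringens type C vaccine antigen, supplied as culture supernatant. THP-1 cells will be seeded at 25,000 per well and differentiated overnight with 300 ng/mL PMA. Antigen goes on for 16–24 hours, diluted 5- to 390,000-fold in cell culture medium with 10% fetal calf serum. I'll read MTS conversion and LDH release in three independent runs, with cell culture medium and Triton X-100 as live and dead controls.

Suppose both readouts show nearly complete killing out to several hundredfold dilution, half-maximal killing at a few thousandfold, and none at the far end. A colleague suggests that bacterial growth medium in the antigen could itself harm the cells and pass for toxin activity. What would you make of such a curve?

Your colleague's suggestion depends on how much broth remains where the cells die. Spent medium might contain roughly 30 g/L of solids and 50–100 mM fermentation acids. At fivefold dilution, that leaves 10–20 mM acids, including butyrate, which could well harm THP-1 cells overnight. At 300-fold, however, the acids are down to about 0.2–0.3 mM, and at 3,000-fold to 20–30 µM, against roughly 24 mM bicarbonate. Broth solids at that midpoint are about 10 µg/mL, beside several mg/mL of serum protein. These components would need to be around a hundred times more toxic than expected to explain your curve.

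By comparison, a supernatant containing roughly 10–100 µg/mL of β-toxin would supply 3–30 ng/mL at the midpoint, or about 0.1–1 nM. In 100 µL, that is at least a couple of hundred thousand molecules per cell, a plausible lethal dose of a pore-former for a susceptible line such as THP-1. The matching LDH release also shows that membranes are being damaged, so the MTS loss is more than metabolic slowing.

The other question is which toxin is responsible, since type C supernatants can also contain α-toxin and perfringolysin O. They could contribute at the concentrated end, where killing is already saturated. To set the midpoint, they would have to remain lytic after several-thousandfold dilution in serum, whose cholesterol dampens perfringolysin activity. β-toxin is the likelier cause, although the curve alone cannot establish its identity.

I would read this as real, dose-dependent toxin activity, most likely β-toxin, and use the half-maximal dilution as your measure of relative activity. Growth medium could matter in the first dilution or two, but cannot reasonably explain killing at hundreds to thousands of fold. If you need to demonstrate specificity formally, add a neutralizing anti-β-toxin monoclonal antibody, which should remove most of the killing around the midpoint.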